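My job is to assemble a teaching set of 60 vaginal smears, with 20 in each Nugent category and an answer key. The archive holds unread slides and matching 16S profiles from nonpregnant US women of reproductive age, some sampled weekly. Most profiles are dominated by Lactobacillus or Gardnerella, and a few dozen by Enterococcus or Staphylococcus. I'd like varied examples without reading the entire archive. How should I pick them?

Any shortcut means letting one measurement stand in for another. Working through a scale's rules can do that well for the cases its designers had in mind. For other cases it yields an equally confident number, with no assurance that an observer would arrive there.

The coccus-dominated samples look like ideal intermediate slides: four points for no lactobacilli, and nothing for the cocci. But Enterococcus- and Staphylococcus-dominated communities most often receive 0–3. A few Lactobacillus-like rods per field might be enough, or readers might count other Gram-positive cells, but neither explanation has been tested. My intermediate box could fill with low-scoring slides, and the key would penalise students for matching experienced readers.

I'll therefore shortlist by observed scores for each subtype, and won't treat a small Lactobacillus fraction as a promise of points. First I'll assign the profiles to VALENCIA centroids, keeping IV-C2 and IV-C4 distinct and listing both as probably low. Then I'll get blinded readings of a batch from each subtype, drawn from different women, and search further wherever intermediates actually turn up. Every entry in the key will come from a reading of that slide.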